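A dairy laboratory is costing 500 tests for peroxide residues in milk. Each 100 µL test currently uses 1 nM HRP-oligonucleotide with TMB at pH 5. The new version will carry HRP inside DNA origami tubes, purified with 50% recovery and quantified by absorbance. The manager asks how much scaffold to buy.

Absorbance comes from DNA, so it counts tubes regardless of activity.

**Can we assume equal activity?** No. Even four-tether tubes can be fivefold slower with oPD, and worse with TMB (pH 5, occupancy unknown). Well-loaded closed cages can approach tenfold faster turnover (ABTS, pH 7.5). These mixed results remain unexplained.

**What should we measure first?** Measure r, the initial rate per mole of tubes divided by that of free conjugate, in the test's own buffer and substrate.

**How much scaffold follows?** Buy 50/(0.5 × r) pmol, plus pilot and repeat allowances.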